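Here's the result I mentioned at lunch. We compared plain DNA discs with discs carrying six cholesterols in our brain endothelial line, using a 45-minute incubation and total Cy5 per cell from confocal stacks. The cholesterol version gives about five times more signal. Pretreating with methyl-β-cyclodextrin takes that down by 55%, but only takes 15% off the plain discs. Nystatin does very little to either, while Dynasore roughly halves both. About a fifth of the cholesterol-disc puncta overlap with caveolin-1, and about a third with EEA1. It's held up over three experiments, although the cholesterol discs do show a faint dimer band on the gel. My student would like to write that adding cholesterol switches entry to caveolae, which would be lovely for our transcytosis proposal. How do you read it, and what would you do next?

I read this as cholesterol increasing cell association, probably by anchoring discs in the membrane, with no good evidence yet for a switch to caveolae. Total Cy5 includes surface-bound discs, so even the fivefold gain may not all be uptake.

The cyclodextrin result is the weak link. It affects clathrin uptake too, and residual cyclodextrin can bind the discs' cholesterols and prevent anchoring. Nystatin's small effect argues against caveolae, provided it worked, while Dynasore hits both routes and affects both discs equally. Its effect may also be partly lost binding, since inhibitor pretreatment can reduce attachment even with cholesterol anchors. A fifth overlapping with caveolin-1 could be chance, so compare it with a rotated channel within the cell. EEA1 overlap supports some endosomal delivery without identifying the entrance.

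First I'd separate surface from internal signal. Add a biotin to the discs and stain chilled, unpermeabilized cells with labeled streptavidin, using a 4 °C incubation as the surface-only control. Repeat the cyclodextrin and Dynasore treatments with thorough washout, then add discs at both temperatures. Both signals may fall, so express each as a fraction of its vehicle control. If they fall similarly, lost binding could explain the effect, while a much larger internal drop suggests impaired entry. Uptake needn't be proportional to binding, so titrate discs on vehicle cells to compare at matched surface signal. Include the Cy5 staple alone, since degradation products can also give intracellular signal.

Then knock down caveolin-1, with AP2 or clathrin heavy chain knockdown and nontargeting siRNA alongside. Assay at 48 to 72 hours, confirm by blot, and check with transferrin that only the clathrin arm loses that route. Selective loss of cholesterol-disc internalization beyond any binding loss, rescued by restoring caveolin-1, would support your student's claim. Use CRISPR if knockdown is poor.

The faint dimer is unlikely to explain fivefold, but run a gel after 45 minutes in your medium, where larger aggregates or lipoprotein complexes could form. If they do, try two or three cholesterols.

For now, your student could write, "Cholesterol modification increases disc association with brain endothelial cells approximately fivefold, and this association is partly sensitive to Dynasore and methyl-β-cyclodextrin." Make caveolae a hypothesis in the proposal. A Transwell pilot showing intact discs crossing a tight monolayer, with a dextran leak control, would strengthen it whichever route they take.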